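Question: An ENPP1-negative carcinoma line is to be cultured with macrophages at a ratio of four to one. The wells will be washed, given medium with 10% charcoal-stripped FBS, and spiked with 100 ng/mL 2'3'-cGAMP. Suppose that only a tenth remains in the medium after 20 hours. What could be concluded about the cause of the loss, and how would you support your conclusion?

Model answer: One possible cause is a component known to be active in its native state, but used here after treatment. It is tempting to reason that the treatment is aimed at other molecules and so leaves the activity alone. However, the purpose of a procedure is not a full account of its effects, and each activity has to be established in the finished product.

Here that component is the serum. Ordinary FBS contains soluble ENPP1, and charcoal is used to remove small lipophilic molecules, so one might dismiss the loss as serum background. This would understate the cells' contribution and overlook the macrophages, which can express ENPP1 even though the carcinoma does not.

In fact, stripped FBS can lack cGAMP-hydrolyzing activity, although the reason is not known. Most of the spike is expected to remain overnight unless cells provide active enzyme. A 90% loss therefore points toward the macrophages, provided that this serum lot is inactive and the wash removed any ordinary serum.

To support this, I would run cell-free medium, carcinoma alone, and the coculture with and without an ENPP1 inhibitor added 30 minutes ahead. The first two should give nearly complete recovery, and the inhibitor should restore it if ENPP1 is responsible. Those samples need the time-zero dilution, while the uninhibited coculture also needs a smaller one. Cell-dependent loss is one minus the ratio of recovery with cells to recovery without them.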